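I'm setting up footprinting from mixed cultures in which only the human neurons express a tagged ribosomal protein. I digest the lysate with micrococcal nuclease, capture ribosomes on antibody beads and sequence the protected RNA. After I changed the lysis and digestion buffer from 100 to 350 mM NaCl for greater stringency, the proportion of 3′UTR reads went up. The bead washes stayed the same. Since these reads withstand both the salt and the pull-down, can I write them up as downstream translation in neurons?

Not on this evidence. Your buffer change also changed the digestion, which happens before the beads select anything. Fragments from 3′UTRs tolerate salt and can accompany tagged ribosomes, but the nuclease destroys them more easily than coding footprints. Their share therefore tends to be higher at 350 mM, perhaps because the enzyme works more slowly there. I would proceed as follows.

1. Make one lysate and adjust portions to 100 and 350 mM NaCl. Run an enzyme series in each, for example one, three and six times your present dose. Keep detergent, capture and washes constant. Expect the share to drop with lower salt or more enzyme.
2. Assess each digest through a gradient profile, fragment lengths and the proportion of 18S rRNA reads. Compare the salts at equivalent digestion. If they then agree, nuclease activity probably explains your increase.
3. Score each library as 3′UTR reads over total mRNA reads. Before calling any gene regulated, require 100 reads and plot its score against the fraction of its transcript that is 3′UTR. Length alone can account for much of the variation.
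4. Check whether the fragments are shorter than coding footprints and fade gradually without dropping at later stop codons. That would weigh against readthrough.
5. Add foreign RNA before the nuclease to reveal binding after lysis, and search peaks for binding-protein motifs. Your pull-down supports ribosome association, which could mean post-termination ribosomes or RNA stuck to ribosome surfaces.
6. Fix conditions to suit your aim. Keep mild digestion in high salt to collect these fragments. To examine reading frames, try RNase I at lower salt, remembering that it has its own biases.

This behavior rests largely on cushion preparations from one group, and reports from elsewhere are mixed. Use the enzyme series to confirm its direction and size on your beads.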